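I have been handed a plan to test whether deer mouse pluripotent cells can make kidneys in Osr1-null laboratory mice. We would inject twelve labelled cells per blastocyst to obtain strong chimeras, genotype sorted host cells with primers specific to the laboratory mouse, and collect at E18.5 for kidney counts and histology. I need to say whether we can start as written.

The obvious worry is that donor DNA will disguise the nulls, but sorted cells and host-specific primers deal with that.

I am less comfortable with the week between the start of kidney formation and our only observation. An endpoint shows what has lasted, which may be much less than what happened. Beads soaked in Fgf8 illustrate this: in tissue lacking heparan sulphate they produce a strong gradient that nearly vanishes within hours, possibly because the protein escapes or degrades faster.

What could vanish here is the strongly chimeric embryo. Rat cells rescue this host only at roughly 30–40% tail chimerism or higher, and those embryos reportedly do not get beyond E14.5. I cannot assume the same figures for deer mouse cells, but I suspect a similar conflict. If so, we would examine only poorly colonised survivors and wrongly declare the donor incapable.

I will ask for the first litters at E13.5, as for rat donors. We will record viability, genotype and kidney number, and plot the counts against tail chimerism, checking in non-null littermates that tail tracks kidney. A later group should show whether strong chimeras drop out. For differentiation, we will culture early kidneys on filters in DMEM with 10% serum for five to seven days.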